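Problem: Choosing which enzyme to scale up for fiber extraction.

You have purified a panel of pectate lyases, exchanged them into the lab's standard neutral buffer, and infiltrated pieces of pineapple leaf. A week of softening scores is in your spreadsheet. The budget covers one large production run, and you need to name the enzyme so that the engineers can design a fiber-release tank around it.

Solution: Check the ranking before spending the budget. Neutral buffer can nearly silence a strong enzyme that prefers acid or alkali. Measure each candidate's rate of polygalacturonate cleavage at 235 nm across pH 3.8 to 10, then dialyze it into a phosphate-free buffer at its peak. Repeat the infiltrations with protein and calcium held equal, pairing every enzyme with its own dialysate to reveal buffer injury. Scale up the one that most outperforms its control, and give the engineers its pH. If the tank's pH is constrained, compare the candidates there too.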